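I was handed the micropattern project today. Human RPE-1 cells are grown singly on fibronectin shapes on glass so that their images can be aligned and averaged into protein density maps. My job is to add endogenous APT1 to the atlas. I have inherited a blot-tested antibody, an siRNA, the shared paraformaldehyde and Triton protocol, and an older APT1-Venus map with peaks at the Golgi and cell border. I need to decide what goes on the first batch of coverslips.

My first worry is that averaging background would still produce a convincing map. The shared protocol can fail to detect APT1 at native levels, perhaps because the epitope stays buried. Nor can I calibrate against Venus, since a fluorescent protein is the likely reason for those peaks. I should anticipate a mainly mitochondrial map.

So I'll drop Triton in favor of denaturing retrieval. Once fixed and quenched, the cells get 5% SDS in Tris-EDTA (10 mM Tris base, 1 mM EDTA, pH 9.0) for 30 minutes. The plate then goes to 95°C for 5 minutes, with enough buffer to cover everything. I'll cool it, change the PBS at least three times, and block overnight in 0.5% BSA before staining.

Other people's results don't all agree, so I need my own evidence. That makes four groups: control and siRNA cells, each with retrieval or 5 minutes of 0.1% Triton. I'll map only what depletion erases. I also need to see that the cells remain on their patterns and that TOM20 still outlines normal mitochondria.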